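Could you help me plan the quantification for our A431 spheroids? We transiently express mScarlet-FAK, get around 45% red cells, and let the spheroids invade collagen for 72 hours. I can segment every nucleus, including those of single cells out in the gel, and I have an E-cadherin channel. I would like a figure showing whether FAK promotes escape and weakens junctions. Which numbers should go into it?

Build the figure around separate mScarlet-only spheroids, grown in parallel at the same size and red fraction. Your nonred cells live alongside FAK expressers and could be the main ones leaving. Treating them as controls could give you the wrong sign.

Mark each cell as red or nonred and as core, rim or escaped. Your first panel should show the escaped fraction of all cells, FAK minus mScarlet-only. Follow it with that subtraction for nonred cells and then red cells. Plot one point per independent transfection, and let the scatter in a pilot set how many you run.

Make equivalent panels for junctional E-cadherin, comparing core with core and rim with rim at identical settings. Do not divide by the signal in nonred neighbors. Stain for vimentin and N-cadherin as well, since partly mesenchymal cells can keep E-cadherin.

Support for FAK affecting neighbors comes mostly from qualitative images, and plasmid loss remains an alternative. Before claiming it, mix dye-labeled, never-transfected cells into both kinds of spheroid and compare their escape.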